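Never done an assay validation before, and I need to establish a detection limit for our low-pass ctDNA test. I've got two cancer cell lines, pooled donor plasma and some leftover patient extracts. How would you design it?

I'd use a dilution series, defining the limit as the lowest tumor fraction detected 95% of the time.

1. Fix the input, depth and pipeline first.
2. Run at least 20 blanks, ideally including individual donors, all outside your normal panel, and set the positivity threshold at their 95th percentile.
3. Shear and size-select each line's DNA to about 167 bp, or use nucleosome-digested DNA, which better mimics cfDNA.
4. Mix into donor cfDNA at 10, 5, 3, 2, 1 and 0.5%, accounting for ploidy, with five independent libraries per level.
5. Estimate the limit by probit regression, then confirm with 20 replicates across days and reagent lots, requiring 19 detections.
6. Verify with diluted patient extracts of known tumor fraction, since highly aneuploid lines flatter sensitivity. Include undiluted low-burden extracts, since donors can understate background. One negative ddPCR doesn't establish low burden.

Expect roughly 3%, though ichorCNA sometimes plateaus near 5% for unclear reasons. If your estimates level off, report that range as unquantifiable. Mixing reads computationally first helps you choose levels and saves material.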